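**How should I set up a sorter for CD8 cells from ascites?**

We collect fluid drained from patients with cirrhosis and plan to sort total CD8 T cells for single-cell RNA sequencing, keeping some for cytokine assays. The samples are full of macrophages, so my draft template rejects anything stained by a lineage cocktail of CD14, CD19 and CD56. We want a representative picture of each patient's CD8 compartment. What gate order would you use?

**Accepted answer**

Change the cocktail first. CD8 T cells in ascites, as in liver, can carry CD14 that apparently comes from contact with myeloid cells. You could be sending about a quarter of your targets to waste, including unusually active cytokine producers, and no later analysis can recover them.

1. Put CD14 alone on a channel that receives little spread. Use Fc block and, ideally, an Fc-silenced recombinant antibody.
2. Reduce the cocktail to CD19, with CD66b if needed. Drop CD56, since some CD8 T cells express it. Do not swap in HLA-DR, CD36, TLR2 or TLR4, which the CD14-bearing T cells also carry.
3. Draw a lymphocyte scatter gate, then stringent singlet gates, followed by live, CD45-positive, cocktail-negative, CD3-positive and CD8-positive gates. Reject CD4-positive events if you have a spare colour. Scatter and CD3 will exclude the macrophages.
4. Sort that whole population. View CD14 within it, placing the threshold with a fluorescence-minus-one or isotype control, and record the total and both subsets. For cytokine assays, collect the subsets separately.
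5. Rule out T cell–macrophage pairs by comparing size, CD45 and T-cell receptor staining between subsets, preferably with imaging too. Matched blood should show hardly any positives. Do not expect CD14 transcripts in the sequencing, as borrowed protein requires none.
6. Record the positive fraction, f, before any culture, because myeloid cells or bacterial products can push it up.
7. Measure the responding proportions in the positive subset, p, and the negative subset, q. The overall response is fp + (1 − f)q. Rejecting CD14 would lose fraction f of your cells and lower the response by f(p − q). Show unstimulated wells too, since subtracting them conceals spontaneous production.

Not every lab finds many of these cells, and handling may contribute some staining. Measure f in your first few drains, noting donor age, preparation method and any freezing.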